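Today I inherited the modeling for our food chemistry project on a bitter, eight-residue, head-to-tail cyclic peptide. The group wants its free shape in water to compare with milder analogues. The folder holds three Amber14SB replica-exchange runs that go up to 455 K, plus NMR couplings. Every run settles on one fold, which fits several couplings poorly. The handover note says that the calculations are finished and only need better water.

I can't conclude that yet. If leaving this fold takes a joint flip of adjacent ψ angles, all three runs could be stranded alike. I'll look for return trips in the dihedral traces, then rerun with only the ceiling raised. A smaller 300 K population would suggest trapping. I also need simulated tempering and an Amber96 ψ substitution, tested one at a time. Only dominance despite two-way crossings would make me fault the model. I'll hand over the top cluster from equally pooled protocols, as they tend to share the native fold more than their errors.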